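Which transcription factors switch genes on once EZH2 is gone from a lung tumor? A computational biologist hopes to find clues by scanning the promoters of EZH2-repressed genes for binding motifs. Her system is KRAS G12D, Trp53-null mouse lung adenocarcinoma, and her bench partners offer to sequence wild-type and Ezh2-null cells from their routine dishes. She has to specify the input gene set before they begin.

The response to Ezh2 deletion depends on where the cells grow. In this model, Hox genes rise in monolayers and remain silent in tumoroids and tumors, while Foxp2 rises in each.

Write a gene's log expression in setting s as b(s) for wild type and b(s) + d(s) for null. Subtracting within a setting removes the baseline b(s) and leaves d(s). The motif search needs genes with positive d(tumor), but dishes supply d(monolayer). Replication cannot close that gap, and for many signatures the two have opposite signs. A scan of dish-derived hits would thus include the wrong promoters.

Freshly sorted cells estimate d(tumor), and tumoroids approximate it better than monolayers do. Define U(s) as the genes with log fold change above 0.5 and FDR below 0.05. Then:

Candidates = U(tumoroid) ∩ U(sorted cells).

To connect these to EZH2's mark, retain those whose spike-in-normalized H3K27me3 ChIP signal falls by at least half.

She should request tumoroids and sorted cells, name Foxp2 as the positive control, and plan to inspect a handful of promoters individually.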